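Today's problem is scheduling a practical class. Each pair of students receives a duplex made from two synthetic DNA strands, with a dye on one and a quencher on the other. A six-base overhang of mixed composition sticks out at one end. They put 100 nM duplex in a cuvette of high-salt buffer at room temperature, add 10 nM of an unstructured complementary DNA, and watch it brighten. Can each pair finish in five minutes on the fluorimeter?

They can. Ask yourselves what the overhanging strand is made of. Were it PNA, displacement would be much slower, with rates at 37°C still rising at ten toehold bases and only approaching 10⁵ M⁻¹s⁻¹. Our strands are all DNA, so six bases should bring us near the familiar ceiling of 10⁶ M⁻¹s⁻¹.

Now divide 2.3 by the product of that rate constant and the excess duplex concentration. We get about 23 seconds to reach 90% signal. Keep the design, read once a second, and run one cuvette beforehand to confirm the timing.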